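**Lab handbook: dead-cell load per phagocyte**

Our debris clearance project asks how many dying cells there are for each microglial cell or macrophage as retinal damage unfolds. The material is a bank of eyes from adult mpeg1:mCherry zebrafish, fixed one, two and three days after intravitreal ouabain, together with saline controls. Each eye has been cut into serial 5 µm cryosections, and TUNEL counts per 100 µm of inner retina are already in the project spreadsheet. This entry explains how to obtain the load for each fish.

1. **Use L-plastin to define the denominator.** The transgene marks essentially all leukocytes in controls but misses many apparent macrophages on these days. Dividing by mCherry-positive or double-positive cells would exaggerate each phagocyte's burden.
2. **Stain three or four non-adjacent sections per fish, close to the TUNEL sections.** Block for 30 minutes in 20% goat serum, incubate overnight in titrated rabbit anti-zebrafish L-plastin, and follow with one hour in green secondary and a DAPI counterstain. Green avoids the red autofluorescence of photoreceptors.
3. **Match the region scored for TUNEL.** Trace from the base of the outer nuclear layer to the base of the ganglion cell layer, or to the limit of dense DAPI where that layer is gone. Both counts must describe the same tissue.
4. **Score intact nuclei enclosed by L-plastin-positive cytoplasm, with the red channel hidden.** Leave out pyknotic nuclei inside these cells, because they belong to swallowed corpses.
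5. **Convert to cells per 100 µm.** Use 100 × count / length in µm along the outer nuclear layer's base, since retinal thickness changes after injury.
6. **Verify identity on each day with Mpx and H&E on neighbouring slides.** L-plastin also stains neutrophils, which are Mpx-positive and have banded or segmented nuclei. Macrophages are irregular and contain vacuoles and debris. If neutrophils are more than rare, subtract their density or report load per leukocyte.
7. **Divide TUNEL density by the checked cell density for each fish.** This gives the load on resident and recruited cells together, which the reporter cannot tell apart.
8. **Reveal the red channel and log 1 − (double-positive cells / L-plastin-positive cells).** The reporter's shortfall is known only qualitatively, from few animals, so there is no standard correction factor and each day needs its own measurement.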